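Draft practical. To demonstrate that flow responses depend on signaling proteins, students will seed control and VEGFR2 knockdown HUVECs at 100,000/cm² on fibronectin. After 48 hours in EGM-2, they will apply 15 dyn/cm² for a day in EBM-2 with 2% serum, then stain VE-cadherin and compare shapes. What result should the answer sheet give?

Comments. The demonstration counts on a loss of function appearing in whichever medium is convenient. Yet cells may rely on a protein in one environment and do without it in another, so even a successful knockdown can look normal.

As drafted, both groups should align and elongate, and students would infer that the receptor is irrelevant. For reasons unknown, HUVECs need VEGFR2 for these responses in M199 but not in low-serum EBM-2, though shear still phosphorylates it there. The evidence is limited, so rehearse this revision:

1. Keep the growth stage in EGM-2.
2. Four hours before shear, change to M199 with 2% serum and antibiotics, and use it throughout flow.
3. Add Tie-2 knockdown, which is effective in both media, watching for slight detachment.
4. Once the rehearsal confirms it, list reduced alignment and elongation for both knockdowns, naming the medium.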